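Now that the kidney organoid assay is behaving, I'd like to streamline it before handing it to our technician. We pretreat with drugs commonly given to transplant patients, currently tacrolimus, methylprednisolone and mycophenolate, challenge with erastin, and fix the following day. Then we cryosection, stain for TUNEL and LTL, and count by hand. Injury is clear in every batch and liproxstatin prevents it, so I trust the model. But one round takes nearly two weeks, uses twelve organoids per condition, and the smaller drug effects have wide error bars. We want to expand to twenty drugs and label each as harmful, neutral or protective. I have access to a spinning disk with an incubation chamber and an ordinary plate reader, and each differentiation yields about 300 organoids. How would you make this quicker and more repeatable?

I'd replace sectioning with live imaging of a dead-cell dye, using one organoid per well in 96-well imaging plates.

- Choose an erastin dose giving about half-maximal injury, so both harm and protection show.
- Size-match organoids, randomize their positions, and add SYTOX Green or propidium iodide. Take 10x stacks before erastin and every four hours until control injury plateaus, then automatically measure the increase in dead signal per organoid area.
- Include vehicle, erastin and erastin plus liproxstatin on every plate, and normalize to these at each time.
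- Keep pretreatment length fixed and score early and late injury separately. In tubular cells, glucocorticoids can increase erastin death early but reduce it later, probably as iron storage outweighs glutathione loss. Organoids may differ, so check whether the methylprednisolone and erastin-only curves cross.
- Use eight challenged and three drug-only organoids per drug, at a clinically relevant concentration. Twenty drugs take 220, leaving 80 for controls and losses.
- Repeat across three differentiations, treating each as one replicate, since extra organoids won't remove batch variation.

Set the labels beforehand. Call a drug neutral only if its early and late confidence intervals lie within a chosen margin, perhaps 20% of erastin injury, and allow inconclusive and time-dependent categories. Follow up hits with dose responses.

Before handover, run your three current drugs and section those same organoids to check agreement. Live imaging loses tubule identity and depth, so keep TUNEL and LTL for confirming hits. Also test the supernatants for LDH, normalizing to total LDH in spare lysed organoids. If that tracks histology, the plate reader may be your simplest screen, sampling early and late.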